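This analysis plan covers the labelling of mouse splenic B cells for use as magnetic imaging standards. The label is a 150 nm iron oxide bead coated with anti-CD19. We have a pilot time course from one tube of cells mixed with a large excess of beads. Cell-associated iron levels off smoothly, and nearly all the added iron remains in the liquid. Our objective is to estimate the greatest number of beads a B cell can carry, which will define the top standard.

Binding of antibody-coated nanobeads can stop well below capacity while most beads are still free. A possible reason is that only a minority carry enough well-oriented antibody, and these are consumed first. The pilot plateau could therefore be half the capacity or less, however well an exponential fits. Our endpoint will be the load at which fresh beads add nothing.

1. We will prepare replicate tubes for each of one to five rounds, with a million cells in 100 µL of cold PBS containing BSA.
2. Each tube will receive 100,000 beads per cell, converted to mass using our product's count per microgram. It will stand for 30 minutes at 4°C, with gentle mixing every 10 minutes.
3. Between rounds, we will spin at 300 × g for 10 minutes, discard the liquid, resuspend, and add the same dose of unused beads. This replacement is the essential step.
4. Finished samples will be washed twice by centrifugation, counted, and assayed for iron against bead standards containing cells.
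5. CD19-negative cells will undergo identical rounds. Their load will be subtracted round by round, since nonspecific binding builds up.
6. We will plot corrected load against round number and report capacity where the increments fall within replicate error. Three rounds may suffice. A continuing rise at five will be reported as a lower bound.

The pilot value will be described as an apparent plateau at its dose, and accepted as capacity if later rounds add nothing. The packing estimate 0.91 × 4R²/r², for cell radius R and bead radius r, will serve only as a rough ceiling because reasonable inputs move it severalfold.

Support for this approach is narrow, and the proposed bead variability has not been measured directly. Since extra rounds also add dose and time, we will include one uninterrupted incubation matching the three-round totals of both.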